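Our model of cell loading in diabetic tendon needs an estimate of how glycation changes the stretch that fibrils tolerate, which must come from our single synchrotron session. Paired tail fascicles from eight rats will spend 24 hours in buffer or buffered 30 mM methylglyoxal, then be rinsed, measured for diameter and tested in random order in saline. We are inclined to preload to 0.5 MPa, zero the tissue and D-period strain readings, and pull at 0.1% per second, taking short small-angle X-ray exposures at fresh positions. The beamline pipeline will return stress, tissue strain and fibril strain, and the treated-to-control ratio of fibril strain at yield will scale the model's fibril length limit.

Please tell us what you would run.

The pairing, random order and saline bath deal well with animal variation, drift and drying, and fresh exposure positions should limit beam damage. The pulling rate also looks reasonable, since yield at a few percent strain leaves some tens of seconds for exposures. I wondered about the preload, but 0.5 MPa on fibrils with a modulus near 1 GPa stretches them only about 0.05%, which is small beside a fibril yield strain of perhaps 2%.

My concern is what zeroing discards. The model needs a length limit, whereas the pipeline reports extension relative to each sample's own starting D-period. Methylglyoxal could shift that starting value by altering molecular packing and hydration. I am unsure of the size or direction, but just 0.2 nm on 67 nm is 0.3%, which could rival the treatment effect.

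For example, control fibrils going from 67.0 to 68.3 nm yield at about 1.9% strain. Treated fibrils going from 66.8 to the same 68.3 nm yield at about 2.2%. The ratio would grant the model roughly 15% more extension, although both groups yield at an identical length. If the model keeps a common resting length, that would misplace the limit, and the zeroed output would give no warning. Pairing cannot remove a shift caused by the treatment itself.

I would run the planned tests, saving the calibrated D-period in nanometers for every frame, including one exposure of each fascicle while just slack and one at preload. This adds only seconds per sample. Compare resting and yield periods within each rat before using the ratio. If the resting periods agree to within a few hundredths of a nanometer, scale as intended. Otherwise, enter the resting length and yield length into the model separately.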